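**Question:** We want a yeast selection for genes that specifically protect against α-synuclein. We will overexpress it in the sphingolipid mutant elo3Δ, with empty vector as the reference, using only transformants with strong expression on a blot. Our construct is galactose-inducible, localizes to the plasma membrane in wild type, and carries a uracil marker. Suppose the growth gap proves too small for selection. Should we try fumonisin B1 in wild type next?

**Best answer:** Poor induction is the obvious suspect, but your blots will exclude it. Notice instead that your reference lacks the entire cargo, so any cost of simply carrying it gets assigned to its special properties. Likewise, a genetic driver used for fly rescue can itself worsen the defect, possibly by disrupting a gene, which makes driverless flies a misleading baseline.

Your hidden cost is membrane traffic. Fumonisin could widen the gap and yet select genes that relieve a general handling problem.

With this sphingolipid inhibitor, even normally harmless GFP anchored to the plasma membrane forms puncta and severely impairs growth, while soluble GFP is spared. So first give GFP the last nine residues of Ras2 at its C terminus, matching vector, promoter and abundance. Titrate from below 5 µM, and compare treated-to-untreated growth ratios at three days. Select only at a dose where α-synuclein fares worse than anchored GFP, and test each protective gene in both strains.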